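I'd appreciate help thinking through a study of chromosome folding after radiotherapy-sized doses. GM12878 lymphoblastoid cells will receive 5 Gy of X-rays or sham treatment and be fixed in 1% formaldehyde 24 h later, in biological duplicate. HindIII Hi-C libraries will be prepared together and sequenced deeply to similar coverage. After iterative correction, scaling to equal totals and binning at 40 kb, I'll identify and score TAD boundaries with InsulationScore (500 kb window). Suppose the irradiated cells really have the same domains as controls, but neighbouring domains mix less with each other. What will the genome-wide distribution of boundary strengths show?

The insulation method slides a square along the diagonal of the contact matrix and averages the contacts that cross each bin. With your settings, the square covers about 12 bins on either side. That value is expressed as a log2 ratio to the chromosome average, boundaries appear as local minima, and boundary strength reflects how pronounced each dip is relative to its surroundings.

If neighbouring domains mix less, a square centred on a boundary loses contacts, because it contains mostly pairs from different domains. A square centred inside a domain loses few or none. The dips therefore deepen while staying in the same places. Scaling to equal totals preserves this contrast, and iterative correction evens out bin coverage without erasing it.

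Could a shift simply reflect how this algorithm finds and scores boundaries? Its absolute values do depend on window size, bin size and noise. To create a difference between conditions, though, those would have to differ between samples, or the domains would have to change size relative to the window. You have the same settings, similar coverage, libraries prepared together and, by assumption, the same domains. The quantity being measured, contact across a boundary, is also exactly what has changed, so the score should report it faithfully.

Plot the distributions for each replicate and compare strengths at matched boundaries, where most points should lie above the diagonal with irradiated values on the vertical axis. The size of the shift depends on how much mixing falls, and the distributions will probably still overlap considerably because boundaries vary widely in strength.

The genome-wide distribution will shift towards higher boundary strengths in the irradiated cells, with a higher median and essentially unchanged boundary positions.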